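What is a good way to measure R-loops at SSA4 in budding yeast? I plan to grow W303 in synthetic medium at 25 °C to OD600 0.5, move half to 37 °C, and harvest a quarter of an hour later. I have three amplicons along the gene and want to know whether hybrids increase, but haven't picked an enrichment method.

Think about the interval between harvest and capture, when your target is held together only by reversible contacts. Purification tends to undo the weakest of these while leaving tougher ones looking fine. For example, a small RNA can let go of ribosomes during gradient centrifugation even though the ribosome profile is flawless.

If you used the S9.6 antibody on purified DNA (DRIP), newly formed SSA4 hybrids could be that departing RNA, and a constitutive control the flawless profile. You would underestimate the increase, or see none.

DRIP can miss heat-induced hybrids in just this way, probably because they are too unstable for unfixed extraction. How many genes this affects is unknown, but I would choose R-ChIP, which traps tagged RNase H1 on hybrids inside cells. Express the FLAG-tagged enzyme, fix for 10 minutes with 1% formaldehyde before centrifuging, and quench with 0.27 M glycine. Bead-beat, sonicate and collect on anti-FLAG agarose. Look for a heat-dependent rise above both intergenic DNA and heat-shocked empty-vector cells.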